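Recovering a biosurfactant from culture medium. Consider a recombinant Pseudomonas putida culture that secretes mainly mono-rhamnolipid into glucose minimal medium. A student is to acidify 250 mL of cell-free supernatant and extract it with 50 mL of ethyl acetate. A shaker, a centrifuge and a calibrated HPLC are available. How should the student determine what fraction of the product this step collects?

Recovery must be measured in the liquid that is collected. Under these conditions the water loses nearly all its rhamnolipid, while roughly a third to three quarters is absent from the clear solvent. Disappearance from the water thus overstates recovery, and the extract alone understates production.

An interphase forms between the two liquids. Trapping by its proteins and peptides is the likely cause of the loss, but this is unproven. There may instead be too little free solvent, since much of the ethyl acetate dissolves in the water.

Reserve a starting sample and adjust the supernatant to pH 3. This gives less interphase than pH 1, 6 or 8, although a loss of a third or more should still be expected. Add the solvent, shake for 30 minutes at 250 rpm and room temperature, and centrifuge. Assay the starting sample and both final phases, then calculate:

Recovery = (solvent concentration × collected solvent volume) ÷ (starting concentration × starting volume).

Use measured volumes even when the boundary looks clean, and keep the interphase until the mass is accounted for.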